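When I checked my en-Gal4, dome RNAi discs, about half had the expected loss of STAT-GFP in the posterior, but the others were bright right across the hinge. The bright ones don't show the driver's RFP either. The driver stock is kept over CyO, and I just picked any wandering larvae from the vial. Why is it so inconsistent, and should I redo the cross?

The bright discs are almost certainly from larvae that inherited CyO instead of en-Gal4. Half the progeny should, and with no driver they have neither RFP nor knockdown, so STAT-GFP stays on across the hinge. Curly can't be scored in larvae, so you picked both classes.

Your cross is working, and you needn't redo it. Exclude the RFP-negative discs and analyse all the RFP-positive ones, choosing by RFP alone so that you don't select for the result you expect. If the vial is still producing, sort larvae in a drop of cold PBS under a fluorescence dissecting scope and keep those with RFP stripes. Collect about twice as many as you need, and flip the parents onto fresh food every two days for more.

If sorting by RFP is awkward, rebalance the driver over CyO-GFP or a Tubby-marked CyO and take larvae without the marker. Tubby is handier here, since you already have a GFP reporter. Check whether the RNAi or reporter stock carries a balancer too, as that would give you further classes.

The RFP-negative siblings show the normal reporter pattern, but your proper control is the same driver crossed to a neutral hairpin, such as luciferase RNAi, at the same temperature. Image those discs alongside the knockdowns and compare hinge GFP posterior with posterior and anterior with anterior. Cells depleted of Dome can make extra Upd ligand and activate their neighbours, so a posterior to anterior ratio could overstate the knockdown. That effect is less certain with a posterior driver, and the anterior comparison will check it.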